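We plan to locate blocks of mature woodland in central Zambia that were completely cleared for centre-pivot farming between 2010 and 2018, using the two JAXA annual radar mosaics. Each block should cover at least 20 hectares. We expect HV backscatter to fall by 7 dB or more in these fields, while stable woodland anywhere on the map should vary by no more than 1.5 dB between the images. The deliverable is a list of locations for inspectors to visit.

We will difference the two mosaics directly and apply a threshold. Path stripes and offsets between sensors matter when the target is gradual growth, degradation or a regional carbon total, because they can be as large as the signal. Such work calls for cross-calibration and multi-year composites. Here, the variation across stable woodland already includes those artefacts, and it is far smaller than the drop from clearing. They cannot change which blocks we find.

1. We will restrict the search to land wooded in 2010 and average each image to one hectare in linear power, to reduce speckle.
2. We will convert to decibels and subtract 2010 from 2018.
3. We will mark pixels that fall by more than 4 dB, which sits comfortably between the stable variation and the expected clearing signal.
4. We will join adjacent marked pixels, retain patches approaching field size or larger, and view their outlines in optical imagery to identify pivots.

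The two-date map is sufficient for this purpose, and its patch coordinates will go to the inspectors.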